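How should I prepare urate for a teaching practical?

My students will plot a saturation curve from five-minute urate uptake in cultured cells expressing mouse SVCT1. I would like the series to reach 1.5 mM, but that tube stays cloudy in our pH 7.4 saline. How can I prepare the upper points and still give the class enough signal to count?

Run the practical at pH 10, in sodium-matched saline containing 20 mM CAPS. Your top concentration will dissolve, and five-minute urate uptake by SVCT1 should stay near its neutral level. Although dianion formation and alkaline stress suggest a large loss on paper, you should not budget for one.

The evidence is limited, so rehearse with 10 µM labelled urate at both pH values, subtracting mock-cell uptake from each. If the two agree and the cells remain intact, use pH 10 for every point and have students state that pH beside their constants.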